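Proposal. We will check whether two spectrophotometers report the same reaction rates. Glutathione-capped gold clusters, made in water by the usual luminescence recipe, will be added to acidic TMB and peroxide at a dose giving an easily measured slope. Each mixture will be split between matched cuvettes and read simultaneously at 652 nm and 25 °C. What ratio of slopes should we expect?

Review. A preparation designed for emission is serving as a catalyst, and such borrowing can leave much performance unrealised. Indeed, these clusters, grown at about pH 2, have roughly a thirtieth of the activity of ones grown at pH 10. That matters whenever the answer depends on activity per amount of gold, as a detection limit does.

Here, however, both instruments watch portions of the same mixture, already dosed to give a clear signal. Whatever the catalyst's quality, it contributes equally to both slopes and cancels from the ratio. Expect a value of one, within repeatability, if the instruments agree. Make the clusters as proposed and keep the readout acidic.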